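To put DNA into a diatom, researchers let bacteria pass it across on an agar plate. Success depends partly on the alga's previous meals. Cell for cell, diatoms raised with a little nutrient broth produce more modified colonies, possibly because their physiology has shifted. Two populations can thus meet identical treatment and respond according to their different pasts.

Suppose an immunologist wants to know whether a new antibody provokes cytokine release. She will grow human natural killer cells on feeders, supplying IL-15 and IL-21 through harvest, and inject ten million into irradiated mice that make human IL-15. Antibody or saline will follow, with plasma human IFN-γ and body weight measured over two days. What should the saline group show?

Her cytokines, like the broth, belong to the preparation but can reach into the experiment. Their particular legacy is that the cells alone can raise IFN-γ and cause weight loss, drastic with some donors, probably through continued activation. Her supposedly quiet controls could obscure the antibody's effect.

She should wash the cells and give them their last two to four days in RPMI with 10% serum and no cytokines. On limited evidence, this prevents both reactions while sparing engraftment and antibody-dependent killing. Before adding antibody, she should pilot each donor, looking for stable weight and little or no IFN-γ.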